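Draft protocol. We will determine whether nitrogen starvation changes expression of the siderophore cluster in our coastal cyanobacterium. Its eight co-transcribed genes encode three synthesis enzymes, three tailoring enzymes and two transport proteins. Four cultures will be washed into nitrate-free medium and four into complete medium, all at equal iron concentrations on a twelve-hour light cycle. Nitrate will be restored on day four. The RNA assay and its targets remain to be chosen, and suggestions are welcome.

Comments. The draft treats "expression of the cluster" as one quantity, although it is a collection of them. Reducing a collection to one member, or to its mean, hides any disagreement within it. Co-transcribed genes can disagree, conceivably because transcription or decay is uneven along the operon, though the evidence is still slight.

Here a synthesis target might suggest repression, a transport target induction, and their average no effect. Your conclusion could depend on which primers you happened to order. Each gene is evidence only about itself until agreement is shown, so proceed as follows.

1. Design an amplicon within each of the eight genes, and check its efficiency.
2. Sample both groups at the same hour daily, through starvation and recovery.
3. Measure siderophore per cell and a stress indicator in those samples.
4. Fit ΔCq against gene, treatment, time and their interactions, with random effects for culture and RNA sample. Interactions containing both gene and treatment signal divergence.
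5. Claim a cluster-wide response only if the genes agree. Otherwise, report each beside the siderophore curve.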